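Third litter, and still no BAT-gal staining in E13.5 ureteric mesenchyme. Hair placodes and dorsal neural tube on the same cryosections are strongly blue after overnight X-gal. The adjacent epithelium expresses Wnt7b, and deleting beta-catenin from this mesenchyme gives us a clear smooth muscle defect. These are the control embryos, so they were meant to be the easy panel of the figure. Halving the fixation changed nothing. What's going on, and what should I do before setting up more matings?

Most likely BAT-gal simply doesn't report in this mesenchyme. It is a randomly integrated transgene with artificial TCF sites, and it misses some Wnt-responsive tissues. Your blue placodes and neural tube show that the staining works, so another litter is unlikely to help.

Hold the matings and use the material you have:

1. Stain control sections for Axin2 RNA, ideally by RNAscope or HCR. Use transverse sections and look at the innermost mesenchyme, next to the Wnt7b-positive epithelium. Signal there confirms a reporter blind spot.
2. Put mutant sections on the same slide. Loss of mesenchymal Axin2, with expression retained in untargeted tissues, shows that it depends on beta-catenin and makes a stronger panel than BAT-gal would have.
3. If the RNA is poor, try LEF1 immunostaining in both genotypes. Tissue lightly fixed for X-gal may need extra fixation for in situs, so postfix unused sections in 4% PFA and include a positive control probe.

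If both readouts are negative despite good positive controls, examine E12.5 and E14.5, since the smooth muscle defect doesn't tell you when signalling is needed. Only then would I pursue beta-catenin's adhesion role. Should you still need a reporter, Axin2-lacZ is a better bet because it uses the endogenous locus.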